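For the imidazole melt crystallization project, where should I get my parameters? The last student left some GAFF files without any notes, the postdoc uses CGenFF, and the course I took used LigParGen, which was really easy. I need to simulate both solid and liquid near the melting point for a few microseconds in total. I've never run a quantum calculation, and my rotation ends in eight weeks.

Use CGenFF. Imidazole is one of its directly parameterized model compounds, so you need no quantum calculations, and the postdoc can check your setup. Take the existing neutral imidazole residue and use standard CHARMM settings: PME, force switching from 1.0 to 1.2 nm, and 2 fs steps with bonds to hydrogen constrained.

None of your three options was fitted to melting points, so spend the first week testing. Build a supercell at least 3 nm per side from the experimental structure, and run 10 ns at its measurement temperature with a fully flexible cell. Run the liquid near 380 K as well. You want densities within about 3 to 5% and intact hydrogen-bonded chains in the crystal. Watch the trajectory, since a model that loses order can still give a reasonable minimized cell and cohesive energy.

If that fails, try OPLS-AA with its published imidazole parameters. LigParGen calculates its own charges, making it effectively a different force field. Overly strong charges are probably why its urea crystal turns amorphous. Imidazole may be fine, but compare with the tabulated charges and repeat the crystal test before using it. Freshly generated GAFF2 with AM1-BCC charges is the next fallback. I'd skip the undocumented files, which take longer to verify than to replace.

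Use weeks two and three to bracket the model's own melting point with solid and liquid in contact. It may miss the experimental 363 K by tens of kelvin, so set production temperatures relative to the model's value. Start crystallization runs from a crystal slab, because spontaneous nucleation is unlikely within a few microseconds.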